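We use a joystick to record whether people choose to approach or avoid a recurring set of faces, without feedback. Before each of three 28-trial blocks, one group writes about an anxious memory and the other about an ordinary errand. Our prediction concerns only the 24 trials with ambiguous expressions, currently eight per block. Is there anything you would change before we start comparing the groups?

Yes, put all 24 ambiguous trials directly after the first writing period, keep only essential fillers beside them, and preregister that block's group contrast. Writing again may revive reported anxiety even as its hold on choices weakens, so distributing these trials over three blocks risks losing between a third and a half of your effect. The clear expressions can come later. That estimate is provisional and may differ for recalled memories, so check it by piloting ambiguous faces in every block and comparing avoidance. Anxiety ratings will not settle the matter.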